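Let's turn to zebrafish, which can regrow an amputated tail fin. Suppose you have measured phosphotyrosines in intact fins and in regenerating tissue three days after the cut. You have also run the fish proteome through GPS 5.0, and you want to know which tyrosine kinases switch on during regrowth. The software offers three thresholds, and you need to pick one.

Measure overlap at all three before choosing. Using known phosphotyrosines, count the kinases whose shared sites with any partner make up at least half the pair's combined set. Take the threshold with the fewest, provided coverage is adequate. Why not simply go strict? Because in humans, moving these models from a 15% to a 4% false-positive rate makes even distant kinases look more alike. Their top scores may favour the same famous sites, so check whether sites in more databases collect more kinases. That explanation is unproven, and fish may behave differently.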